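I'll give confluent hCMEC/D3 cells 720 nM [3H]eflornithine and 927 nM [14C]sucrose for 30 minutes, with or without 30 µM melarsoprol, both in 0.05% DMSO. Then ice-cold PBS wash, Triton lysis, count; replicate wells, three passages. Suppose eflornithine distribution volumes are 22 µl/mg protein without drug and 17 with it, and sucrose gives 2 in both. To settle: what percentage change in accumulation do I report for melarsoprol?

Following the label from the buffer, its first encounter is with a membrane exposed to DMSO, which could in principle change permeability or transport. But 0.05% is only about 7 mM, well below the levels that usually permeabilize cells, and it is the same in both arms. To create your difference it would have to act differently alongside melarsoprol, and the identical sucrose values give no sign of altered leakiness.

Eflornithine then either enters the cells or stays in the surrounding fluid. It is little metabolized, and any that binds ornithine decarboxylase still counts as accumulated drug. Some could escape during washing, but a quick, ice-cold wash limits that, and an equal fractional loss in both arms cancels in the ratio. The same goes for recovery in Triton. What remains in the vial is cellular label plus a little extracellular carryover. That carryover adds to both values, so it does not cancel, and your sucrose measurement puts it at 2 µl/mg. Subtracting it leaves 20 µl/mg without melarsoprol and 15 µl/mg with it.

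Report a 25% reduction in sucrose-corrected eflornithine accumulation at 30 minutes with 30 µM melarsoprol, relative to the matched vehicle, calculated as (20 − 15)/20. The uncorrected values would give about 23%, slightly understating the cellular effect. Accumulation is the right word, since a single time point does not distinguish reduced entry from increased exit.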